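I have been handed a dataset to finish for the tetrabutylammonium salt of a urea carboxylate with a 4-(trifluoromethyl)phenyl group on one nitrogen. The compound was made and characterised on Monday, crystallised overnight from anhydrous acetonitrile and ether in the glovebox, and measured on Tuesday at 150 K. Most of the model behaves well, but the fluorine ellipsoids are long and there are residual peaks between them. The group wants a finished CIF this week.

Do I have any reason to doubt that this is still CF₃? I would if the salt had spent weeks in aqueous ethanol or a similar wet solvent. Under those conditions, an aryl CF₃ para to NH in a basic salt can become a carboxylic acid, and split fluorines can hide the change. My compound is the right type, but it was fresh and grew in one night in dry solvent. It had neither the water nor the long wait, so I will treat this as ordinary rotational disorder.

I will take a second set of three fluorines from the residual peaks, put the two orientations in separate parts, and refine their occupancies to a sum of one. Similarity restraints on the C–F and F···F distances should keep the bonds near 1.33 Å and the angles near 106°. The overlapping sites also need mild displacement restraints. Once that converges, I will check that the difference map is flat and the ellipsoids are sensible, then validate the CIF with the formula as supplied.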